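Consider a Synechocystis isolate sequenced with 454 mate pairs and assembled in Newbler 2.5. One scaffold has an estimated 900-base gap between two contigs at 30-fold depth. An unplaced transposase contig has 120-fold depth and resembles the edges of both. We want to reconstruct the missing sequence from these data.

Accept high-identity, correctly oriented local overlaps, trim the repeat's disagreeing tips, and keep the flanks' sequence. This follows from how the contig formed.

Its depth implies 120/30, or four, collapsed copies. Reads crossing the element's boundary continue into four different neighbourhoods, but a consensus can follow only one. Meanwhile, each flanking contig can extend into the element. A true overlap therefore agrees within the element and, at three loci, can diverge beyond it. Demanding end-to-end agreement loses those joins, merging untrimmed imports the wrong neighbourhood, and concatenating duplicates the overlap. Hence, trim first and count shared bases once.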